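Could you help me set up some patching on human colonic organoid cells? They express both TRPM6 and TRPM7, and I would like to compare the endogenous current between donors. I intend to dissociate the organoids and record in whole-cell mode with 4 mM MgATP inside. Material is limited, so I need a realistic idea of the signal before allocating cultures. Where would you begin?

I would first measure how much current survives MgATP. Although heteromers overexpressed in HEK 293 cells are insensitive, native TRPM6 in mouse trophoblast stem cells weakens inhibition only about twofold, with roughly 30% predicted to remain at 5 mM. Human colon may differ, so treat this as a risk to check.

Interleave a few cells at 0 and 5 mM calculated MgATP in Cs-glutamate solution with 2.7 mM EDTA, reading +80 mV at 400 seconds. If the fraction is far from 30%, titrate and fit your own curve. Allocate cultures from recordings in your final solution.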